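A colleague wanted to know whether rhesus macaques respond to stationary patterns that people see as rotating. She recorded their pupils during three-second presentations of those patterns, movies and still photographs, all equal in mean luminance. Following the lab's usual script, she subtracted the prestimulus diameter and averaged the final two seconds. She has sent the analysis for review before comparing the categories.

The scoring window needs to change. The script treats the first second as a reflex common to all images, yet luminance-matched categories can diverge after only about 350-500 ms. Motion illusions can briefly constrict the pupil while other images dilate it. A late average catches the recovery and can present it as simple dilation.

Rescore every trial as the mean baseline-corrected diameter from zero to three seconds. Next, fit diameter = a + b × time over the early divergence and compare b between categories within each animal. A negative slope exposes constriction even when the mean is near zero. The suggested interval, 400-650 ms, comes from limited human evidence, so locate it in separate macaque pilot traces. Plot the full time courses and say whether the original window changes the conclusion.

A dip alone would not show that monkeys see rotation, since contrast could also produce one. Add non-illusory patterns with similar luminance, colours, shapes, contrast and spatial frequency. Describe any difference as stimulus-specific unless the controls support a perceptual reading.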